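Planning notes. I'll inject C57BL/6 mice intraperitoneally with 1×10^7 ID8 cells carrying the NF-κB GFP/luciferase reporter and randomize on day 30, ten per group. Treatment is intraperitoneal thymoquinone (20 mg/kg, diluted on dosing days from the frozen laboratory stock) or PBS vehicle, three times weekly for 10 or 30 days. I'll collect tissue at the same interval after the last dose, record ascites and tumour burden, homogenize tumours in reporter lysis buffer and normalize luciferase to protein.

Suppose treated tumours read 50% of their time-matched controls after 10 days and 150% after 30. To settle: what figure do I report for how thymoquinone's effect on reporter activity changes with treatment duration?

Starting with the drug, I wonder whether it could fade over a month. Thymoquinone is sensitive to light and aqueous conditions, but frozen stock diluted on the day limits both exposures. Besides, lost potency would pull treated tumours towards 100% of control. It wouldn't readily push them to 150%, and trace breakdown products are unlikely to do that either.

Next I follow the signal from tumour to lysate. Luciferase turns over within hours, so it reflects recent activity, and my matched collection interval keeps acute dosing effects comparable. Any drug carried into the assay is heavily diluted. Luciferase comes only from ID8 cells, whereas protein also comes from stroma, leukocytes and blood. To explain the whole change, though, the tumour-cell share of protein would have to shift threefold relative to controls. That seems unlikely in similarly dissected tumours, and time-matched controls absorb ordinary progression.

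I'd report a threefold rise in the treated-to-control ratio (1.5/0.5), from 50% suppression after 10 days to 50% elevation after 30. I'll describe this as a reversal in NF-κB reporter activity per unit tumour protein, with a confidence interval from the treatment-by-duration interaction on log-transformed values.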